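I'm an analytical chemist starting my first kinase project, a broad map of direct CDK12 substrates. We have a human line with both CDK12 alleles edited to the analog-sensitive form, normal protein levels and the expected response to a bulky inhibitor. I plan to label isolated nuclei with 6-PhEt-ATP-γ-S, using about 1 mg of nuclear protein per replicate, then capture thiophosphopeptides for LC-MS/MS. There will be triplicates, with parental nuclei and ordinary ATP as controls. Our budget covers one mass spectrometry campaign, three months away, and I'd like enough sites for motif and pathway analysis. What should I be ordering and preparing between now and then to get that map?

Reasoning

With both alleles edited and protein levels normal, I have little concern about the cell line. Nuclei should admit the nucleotide and keep CDK12 near cyclin K and its substrates, while parental nuclei will reveal analog use by other kinases. Those controls handle specificity, but they cannot guarantee signal.

The inhibitor response shows that the enlarged pocket binds a bulky compound. It does not show that the enzyme efficiently transfers thiophosphate from this particular nucleotide. Engineered kinases differ in their preferred analog, and thiophosphate transfer is generally slow. CDK12 may also put much of its label onto the repetitive polymerase II tail, which is poorly suited to tryptic analysis. Capture then loses more, including cysteine-containing peptides that stay on the resin. Taken together, I see a substantial risk that 1 mg yields a handful of specific sites, too few for motifs or pathways.

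More nuclei might help, but background would rise too. Adding active engineered kinase to nuclear extract should raise the specific signal more directly, although the sites would then be candidates identified outside their native setting. With one campaign and breadth as the goal, I would accept that trade, and obtaining the enzyme is the slow step.

I would therefore order or begin expressing activated analog-sensitive CDK12 with cyclin K now, and bank several milligrams of nuclear protein per replicate. I would also buy phenethyl, benzyl and furfuryl ATP-γ-S, p-nitrobenzyl mesylate, thiophosphate ester antibody, iodoacetyl resin and Oxone. In the first month, I would compare the analogs by western blot in edited nuclei, parental nuclei and extract with and without added kinase. I would plan the campaign around supplemented extract with matched controls lacking added enzyme, returning to nuclei alone only if they show many strong, mutant-dependent bands beyond polymerase II.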